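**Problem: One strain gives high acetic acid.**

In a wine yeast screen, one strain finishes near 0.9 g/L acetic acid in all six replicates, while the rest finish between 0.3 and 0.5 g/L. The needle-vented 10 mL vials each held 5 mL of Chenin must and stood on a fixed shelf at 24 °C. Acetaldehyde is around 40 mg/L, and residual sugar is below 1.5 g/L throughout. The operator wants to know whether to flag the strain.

These vials stood still with 5 mL inside, which is already the most repeatable configuration tested. Trouble arises when such vials are shaken. Replicates then diverge, and acetic acid tends to fall at 5 mL but soars along with acetaldehyde at 3 mL, although mean CO2 curves track larger shaken vessels. Nothing was shaken here, so that explanation does not apply.

**Action:** Compare strain means as usual and flag the strain as a high producer in this must. Because laboratories disagree somewhat about vial performance, check the other strains' replicate spread while you do so.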